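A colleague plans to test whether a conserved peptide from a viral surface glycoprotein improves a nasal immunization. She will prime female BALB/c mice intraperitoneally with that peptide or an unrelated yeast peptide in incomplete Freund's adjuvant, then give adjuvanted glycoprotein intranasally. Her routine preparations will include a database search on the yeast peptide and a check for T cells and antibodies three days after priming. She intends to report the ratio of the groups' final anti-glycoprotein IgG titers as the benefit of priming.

The plan needs an adjuvant-only group that completes the whole regimen. Under these conditions, at least one unrelated peptide lowers anti-protein IgG about threefold, while the priming adjuvant alone does not. If her yeast peptide behaves similarly, a conserved peptide with no effect will appear to raise the titer.

Her preliminary checks cannot exclude this. The drop occurs with a peptide resembling neither the antigen nor mouse proteins. Limited evidence suggests that this peptide elicits nothing detectable at three days, yet strong IgG against it is present after the full regimen. The effect is established for only one control and one glycoprotein, so she must measure her own case and cannot simply divide her ratio by three.

I recommend these revisions.

1. Prime four groups with conserved peptide in adjuvant, yeast peptide in adjuvant, adjuvant alone or buffer alone. The last reveals any effect of the adjuvant itself.
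2. Give all four identical protein immunizations and collect final sera together.
3. Run ANOVA on log titers, and obtain a confidence interval for each peptide group's difference from adjuvant alone.
4. If the yeast group is lower, report the suppression and assess the conserved peptide against adjuvant alone. If it matches within a narrow interval, it is an adequate control for this readout and regimen. If the interval is inconclusive, use more animals.
5. Assay final sera against both peptides. Antibodies to the conserved peptide can appear without any change in the whole-protein titer. Antibodies to the yeast peptide would not explain a drop, whose cause remains unknown.

With her original two groups, she could say only that they differ and would have to repeat the work with a peptide-free group. She should run the expanded design and claim improvement only if the conserved peptide exceeds both the yeast peptide and adjuvant alone.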